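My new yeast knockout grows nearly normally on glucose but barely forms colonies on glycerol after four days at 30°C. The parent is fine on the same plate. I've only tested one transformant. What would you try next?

I'd test more transformants first. This looks like a respiratory defect, but transformation readily produces petites with damaged or missing mitochondrial DNA, so it may have nothing to do with your gene.

Pick three or four independent transformants and confirm both cassette junctions and loss of the ORF by PCR. Spot tenfold dilutions on YPD and YP with 3% glycerol beside the parent and a known petite. If only the original fails, discard it.

Meanwhile, assuming it's haploid, cross it to a rho zero tester carrying the wild-type gene. A diploid that grows on glycerol means your strain has functional mitochondrial DNA and a recessive nuclear defect. No growth points to damaged or missing mitochondrial DNA.

If every transformant fails, your gene is probably needed for respiration or for maintaining mitochondrial DNA. Put it back on a CEN plasmid with its own promoter. Rescue rules out a stray mutation or an effect on a neighbouring gene, but remember that a plasmid can't restore lost mitochondrial DNA.

If that leaves things unclear, sporulate a fresh heterozygous diploid and check that the defect follows the marker in about ten tetrads. Test and freeze the spore colonies promptly, since some mutants lose mitochondrial DNA with passaging.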